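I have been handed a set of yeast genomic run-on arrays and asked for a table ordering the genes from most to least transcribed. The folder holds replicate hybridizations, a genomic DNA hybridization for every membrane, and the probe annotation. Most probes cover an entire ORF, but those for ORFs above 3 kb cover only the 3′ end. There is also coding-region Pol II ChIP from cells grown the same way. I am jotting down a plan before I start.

I should subtract the part of the run-on length trend that ChIP does not share, working separately within each probe design, before I rank anything.

My temptation would be to divide by genomic DNA, level the step at 3 kb and call the remaining slope biology. That would leave short genes too high within both classes. Genomic DNA accounts for probe differences, but it never goes through run-on labeling, which favors 3′ ends, possibly because polymerases move downstream during the reaction. ChIP has no such step and declines only slightly with length, so it tells me how much slope to keep.

My order of work will be as follows.

1. I divide each run-on signal by its own membrane's genomic DNA signal, then normalize and average the replicates. I do not divide by length as well.
2. I confirm that the ChIP growth conditions match, and use data from the same probes if possible.
3. I take log2 of both datasets and make z-scores over their shared genes, saving the run-on log2 mean and standard deviation (SD).
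4. I split the genes at 3 kb. In each class, I fit a lowess curve of z against ORF length L for each assay, with a 20% span that I widen if it is noisy.
5. I calculate bias(L) = run-on curve − ChIP curve. Using curves preserves individual differences, which matters because ChIP counts inactive polymerases too.
6. I inspect the fold error, 2^(bias × SD). If the curves already agree, I skip the correction.
7. Otherwise, I calculate corrected log2 rate = (run-on z − bias(L)) × SD + mean, back-transform and rank.

Afterward, the trend should follow ChIP with no extra jump at 3 kb. The evidence comes from one yeast platform and assumes ChIP's trend is real, so I will also compare Spearman correlations with H3K36me3 and independent Pol II occupancy before and after.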